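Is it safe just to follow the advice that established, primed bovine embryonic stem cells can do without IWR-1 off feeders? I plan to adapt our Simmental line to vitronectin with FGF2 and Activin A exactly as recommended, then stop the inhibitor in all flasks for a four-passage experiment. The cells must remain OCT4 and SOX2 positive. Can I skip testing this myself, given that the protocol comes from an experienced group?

Stopping it in all flasks leaves you with neither a comparison nor a fallback. These cells can indeed keep both markers for that long without IWR-1, but results are mixed across labs, and another group's success doesn't establish how your line will behave.

Keep your main stock on vitronectin in the full adaptation medium, which is N2B27 plus 20 ng/mL Activin A, 20 ng/mL FGF2, 1% low-fatty-acid bovine serum albumin and 2.5 µM IWR-1. That also works for long-term expansion.

From it, seed two sets of wells and take IWR-1 away from one. Give half of each set 3 µM CHIR99021, a WNT activator. After four to five passages, compare growth and both stains. Among the activator-treated wells, only those lacking IWR-1 should lose the markers, which serves as your control for the cells' response and the inhibitor's activity.

Base your choice on the activator-free wells. If growth, OCT4 or SOX2 suffers without IWR-1, run the experiment with it. If they are indistinguishable, go ahead with your four passages without it.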